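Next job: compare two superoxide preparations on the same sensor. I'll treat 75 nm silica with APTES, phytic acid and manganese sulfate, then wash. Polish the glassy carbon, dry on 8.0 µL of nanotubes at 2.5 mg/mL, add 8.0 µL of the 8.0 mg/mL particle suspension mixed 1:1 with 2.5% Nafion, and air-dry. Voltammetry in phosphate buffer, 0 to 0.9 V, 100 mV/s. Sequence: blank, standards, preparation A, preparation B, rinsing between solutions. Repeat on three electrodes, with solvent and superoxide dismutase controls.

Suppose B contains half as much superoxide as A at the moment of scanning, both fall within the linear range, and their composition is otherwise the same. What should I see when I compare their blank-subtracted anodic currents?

B should give about half the blank-subtracted anodic current of A, read at the same potential on the manganese-mediated wave. The wave should keep much the same position and shape. The raw currents will differ by less than twofold because both include the nanotube charging current and the coating's own background.

Within the linear range, net current is proportional to superoxide concentration. Electrode area and catalyst loading cancel when A and B are compared on the same electrode.

B always comes last, so any particles lost during rinsing would lower its reading. However, they are bound in a dried, water-insoluble Nafion film, each sweep takes only nine seconds, and A and B are consecutive. Even a 5% loss of sensitivity between them would only move the ratio from 0.50 to about 0.48, so shedding is not a practical concern for this comparison.

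Calculate B/A for each electrode and average the three, expecting about 0.5. Solvent should match the blank, and superoxide dismutase should bring both signals down towards it.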